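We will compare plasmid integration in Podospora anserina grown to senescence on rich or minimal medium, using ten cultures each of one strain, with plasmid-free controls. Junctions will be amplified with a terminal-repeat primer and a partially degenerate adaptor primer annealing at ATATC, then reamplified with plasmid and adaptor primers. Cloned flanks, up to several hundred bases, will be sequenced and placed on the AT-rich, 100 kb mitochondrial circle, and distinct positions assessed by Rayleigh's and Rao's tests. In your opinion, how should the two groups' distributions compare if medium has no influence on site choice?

Your method only sees junctions with an ATATC close enough to amplify, so I would first ask whether the motif could shape the map. At roughly 70% AT, it should occur about once every 450 bases on each strand, giving a couple of hundred sites per strand around the circle. Roughly two thirds of positions would then have one within 500 bases in the required direction, and imperfect priming adds more. This leaves small gaps, which Rao's spacing test might detect with many junctions, but strong one-sided clustering would require motif-poor stretches many kilobases long. You can check that from the sequence. More importantly, both groups have the same genome and primers, so this filter cannot itself create a difference between media.

The other consideration is that you sample molecules surviving at senescence, when mitochondrial DNA is rearranged and some regions are amplified. Both maps may therefore favour particular regions. To separate the groups, medium would have to change substantially which regions persist. That is possible, but you are harvesting one strain at the same biological endpoint and counting distinct positions, which limits the influence of copy number. I would investigate it if a difference appeared, without expecting one in advance.

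If medium has no influence on site choice, I expect the two distributions to agree within sampling error, with the same broad concentrations and gaps, although the exact positions and numbers of junctions may differ. They need not be uniform. Rayleigh's and Rao's spacing tests each assess one group against uniformity, so both could reject, or only one could through unequal power, without any effect of medium. Compare the groups directly with a two-sample circular statistic such as Watson's U², permuting whole cultures between media.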